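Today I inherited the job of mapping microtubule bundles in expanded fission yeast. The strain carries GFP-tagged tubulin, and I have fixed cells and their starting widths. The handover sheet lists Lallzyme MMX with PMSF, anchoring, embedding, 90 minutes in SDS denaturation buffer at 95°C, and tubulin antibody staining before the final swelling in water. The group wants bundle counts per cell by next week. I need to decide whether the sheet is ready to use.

Most people would simply run the sheet as written, and I think that is right. I did pause at the PMSF. When a protocol preserves a tag's own fluorescence by using barely enough proteinase K, around 3 U/ml, the protease in Lallzyme seems to contribute necessary homogenization. Inhibiting it can then spoil expansion, although the evidence is only qualitative.

My gels, however, spend 90 minutes in SDS at 95°C. Heat and detergent unfold and separate the proteins, so this preparation does not depend on a marginal dose of proteolysis. My signal also comes from antibodies applied after polymerization. There is no reason to add glutathione for GFP fluorescence that I will destroy anyway.

I will therefore keep the PMSF, remove the walls, anchor, embed, denature, stain and swell. As with any batch, I will compare final widths with starting widths and look for hourglass shapes that betray leftover wall. If the cells have enlarged evenly, I can start counting bundles.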